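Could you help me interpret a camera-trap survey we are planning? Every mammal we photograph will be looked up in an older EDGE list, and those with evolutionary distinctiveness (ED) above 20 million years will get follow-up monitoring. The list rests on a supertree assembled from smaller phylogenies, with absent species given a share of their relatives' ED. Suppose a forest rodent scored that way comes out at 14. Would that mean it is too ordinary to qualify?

No, it could still qualify. Its score is imputed, and sharing relatives' ED tends to run about a third to a half low when species are missing at random. Your 14 could therefore stand for something over 20. Results differ between labs, and real gaps may behave differently, so check these rodents instead of applying a correction factor.

1. Split your species into tree-derived and imputed groups, including those far below 20.
2. Obtain dated trees containing every species in the clade, built from its best-sampled phylogeny.
3. On each tree, divide every branch length between root and species by the number of species descending from that branch, and add the results. Take the median across trees.
4. Compare old and new values in both groups. If only imputed scores move, reassess those species. If both groups move, examine dating, sampling and taxonomy.

Without such trees, look for a reliably dated split from the rodent's closest living relative. If it is older than 20 million years, monitor the animal. Otherwise, record it as unresolved.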